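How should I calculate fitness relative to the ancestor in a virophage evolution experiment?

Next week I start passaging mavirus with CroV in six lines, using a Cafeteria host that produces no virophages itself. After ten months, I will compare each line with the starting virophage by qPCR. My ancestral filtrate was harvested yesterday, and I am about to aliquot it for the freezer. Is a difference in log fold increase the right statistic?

Yes, use ln(final/initial copies) for each line minus the same quantity for the ancestor, over equal times. But that requires an infectious ancestor. Frozen mavirus particles reportedly lose infectivity while their DNA still registers in qPCR, so every line could falsely appear improved.

Preserve the ancestor as an integrated copy in frozen cells. Keep yesterday's filtrate cold, filter it twice at 0.22 µm, and inoculate your host at several doses with no CroV. After a week of passaging, pick a culture whose washed cells average 0.1–0.3 virophage copies per genome. Clone at 0.3 cells per well and cryopreserve qPCR-positive clones.

To retrieve it, infect a thawed, expanded clone with CroV and filter twice once 90% of cells have died. Amplify once in unmodified host, keeping virophage multiplicity at or below 0.01 and CroV at 0.1. Give evolved lines the same final passage before comparing them.

Delay your start and found all six lines from recovered, sequenced material, because a clone usually captures only one variant. This also tests your archive. The freezing claim has little evidence behind it, so consider comparing growth from chilled and thawed filtrate while you wait.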